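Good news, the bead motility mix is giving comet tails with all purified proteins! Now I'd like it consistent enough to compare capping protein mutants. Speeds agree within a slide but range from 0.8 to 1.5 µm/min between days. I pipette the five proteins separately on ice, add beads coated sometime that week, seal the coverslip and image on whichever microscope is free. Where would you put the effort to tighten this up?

Congratulations on the comets! I'd put most of the effort into a master mix and consistent beads, then temperature.

1. Premix everything except actin, capping protein and beads, in volumes that avoid pipetting less than 2 µL. Snap-freeze single-use aliquots if a thawed one matches fresh mix. Otherwise, make one mix daily from single-use stocks. Prepare the actin on a fixed schedule too.
2. Coat beads at a fixed ratio of protein to bead surface and use them at the same age, ideally that day or the next, because activator activity falls with storage.
3. Use one microscope, preferably with a stage held at 25 °C, since a few degrees can change speed noticeably. Imaging one reaction on two microscopes will quickly show whether this matters.
4. Fix the chamber depth with spacers and measure over the same window, say 10 to 20 minutes after mixing.

Above all, run wild-type capping protein alongside the mutants every day, and express speeds relative to it. Vary the slide order and collect at least three days, treating days as your replicates. Compare a short concentration series for each mutant, because speed rises and then falls with capping activity, so a weaker mutant can look faster at a single concentration.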